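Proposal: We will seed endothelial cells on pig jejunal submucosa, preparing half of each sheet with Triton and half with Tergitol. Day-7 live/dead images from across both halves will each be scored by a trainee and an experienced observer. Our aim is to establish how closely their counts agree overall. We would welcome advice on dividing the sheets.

Review: Different portions will receive different treatments, which ordinarily risks mistaking a change of place for a change of outcome. A growing minipig's skull opening, for example, shifts over the brain until hidden labelling looks like lost expression. Here, lengthwise halves can separate smooth from wrinkled tissue, whose viability gap of around 40 points can reverse a detergent ranking despite similar histology. Ranking detergents would require comparisons within each region.

Your comparison, however, is between observers reading identical images. Texture may well alter survival, but both people will see the same cells. Halve the sheets whichever way is convenient, score the images independently, and report the paired differences in counts.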